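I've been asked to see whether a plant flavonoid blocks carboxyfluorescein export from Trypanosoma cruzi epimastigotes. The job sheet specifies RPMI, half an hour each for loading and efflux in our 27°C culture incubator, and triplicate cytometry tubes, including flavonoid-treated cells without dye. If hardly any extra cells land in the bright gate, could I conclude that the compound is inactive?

Flavonoids can fluoresce, but the dye-free tubes cover that. What bothers me is borrowing a growth condition for a rate measurement. I can only see something being slowed if it would otherwise have made decent progress.

If my vehicle cells hang on to much of their dye, inhibited cells will scarcely stand out, and I could discard a real blocker. So a flat result wouldn't establish inactivity.

In fact, even probenecid and indomethacin shift under a fifth of epimastigotes at 27°C, against around half at 37°C. That's probably because warm controls empty faster, though loading could matter too. It's known for just one strain and doesn't hold for every treatment, so my compound needs testing both ways.

I'll run loading and efflux at 37°C with a parallel 27°C set, each gated on its own vehicle control. Both get 7.5 mM probenecid and 200 µM MK-571 as separate benchmarks. I'll accept a negative at this dose only if the benchmarks respond and the warmed cells remain viable.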